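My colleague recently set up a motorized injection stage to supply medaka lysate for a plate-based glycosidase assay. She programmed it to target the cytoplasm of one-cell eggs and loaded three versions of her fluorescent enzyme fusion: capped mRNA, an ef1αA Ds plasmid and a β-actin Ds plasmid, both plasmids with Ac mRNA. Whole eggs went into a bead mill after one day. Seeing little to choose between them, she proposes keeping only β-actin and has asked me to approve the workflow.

I would keep all three until she has run them with the needle aimed into the yolk. She is probably about to discard her best construct. These constructs normally look alike in cytoplasm, but yolk delivery raises ef1αA output around 3.5-fold, while mRNA barely improves and β-actin slips. Her stage follows a rule meant for getting material into the embryo, whereas her mill also extracts protein made outside it.

For production, I recommend the ef1αA plasmid at 10 ng/µL with Ac mRNA at 100 ng/µL, delivering 2–4 nL into each yolk. The eggs can sit in their wells without being oriented. Survival will be somewhat lower, so she should load 25% more. After a day at 28°C, she should mill the fluorescent eggs whole, starting at 40 per 50 µL of buffer, and read cleared lysates beside uninjected controls.

The size of the advantage is known only for luciferase in a single strain. She should confirm it by ranking all six construct and site pairings on glycosidase activity per unit protein. The percentage of glowing eggs will look good in every group.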